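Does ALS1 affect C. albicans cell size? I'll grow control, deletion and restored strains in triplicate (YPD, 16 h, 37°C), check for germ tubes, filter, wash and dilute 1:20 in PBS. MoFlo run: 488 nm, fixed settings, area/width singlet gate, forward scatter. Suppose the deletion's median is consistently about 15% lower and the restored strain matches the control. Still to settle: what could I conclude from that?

I'll start with what the cells go through. After 16 hours in YPD, they have probably used most of the glucose and are dividing slowly, mainly as yeast. Growth at 37°C can encourage filaments, but a dense culture discourages them, and the germ tube check covers that. Washing into PBS then removes nutrients without much osmotic stress. Their walls hold their shape, and with no fresh medium to restart growth, I expect them to reach the laser at much the size they had in the flask.

Could they be sticking together while they wait? Als1 is an adhesin, so the control and restored strains might form more clumps and look larger. However, filtering, dilution and the area/width gate should remove most of these. A few surviving doublets would barely move a median, and I would need a substantial fraction inside the singlet gate to explain a consistent 15% shift.

I also wonder whether the mutant could scatter less light at the same size, since forward scatter depends on refractive index and shape too. Losing one surface protein removes very little material from a cell roughly five micrometres across, so its direct optical contribution should be far below 15%. A broad change in vacuoles or storage carbohydrate could contribute more, but nothing here points to one. For closely matched yeast grown and measured alike, a modest size difference is the simpler explanation.

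I would conclude that deleting ALS1 lowers forward scatter, most likely because the cells are somewhat smaller under these conditions, and that restoration ties the effect to ALS1. I wouldn't translate that into 15% less diameter or volume, because scatter is not proportional to either. Microscopy or Coulter sizing would confirm the difference and give its physical magnitude. Whether Als1 acts on size directly or through growth and budding would remain open.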